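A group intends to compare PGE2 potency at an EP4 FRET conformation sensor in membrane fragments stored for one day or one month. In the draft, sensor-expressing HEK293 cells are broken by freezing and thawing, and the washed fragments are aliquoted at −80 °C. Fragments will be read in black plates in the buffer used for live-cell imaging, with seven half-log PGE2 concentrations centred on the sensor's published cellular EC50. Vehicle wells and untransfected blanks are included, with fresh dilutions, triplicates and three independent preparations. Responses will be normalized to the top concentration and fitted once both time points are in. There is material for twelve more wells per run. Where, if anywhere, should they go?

Seven half-log concentrations span three log units, about thirtyfold either side of the published EC50. With a Hill slope near one, that runs from roughly 3% to 97% of the response, which is adequate if the fragments behave like intact cells. But how safe is that centre?

Freezing, thawing and washing remove GTP and other cytosolic components and collapse ion gradients. Using the imaging buffer does not restore them, and it exposes the receptor's inner face to an extracellular solution. If the sensor couples to retained G protein, losing GTP could raise agonist affinity considerably. If coupling partners are lost or the membrane is disturbed, potency could fall instead. Neither shift is certain, and storage may add another.

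Would a tenfold shift matter? To the right, it would leave the top concentration at about 76% of maximum, which normalization would relabel as 100%. To the left, the lowest concentration would already give about 24%. Vehicle would still anchor zero, but a larger shift would leave little of the rising curve sampled. Because fitting waits until both time points are in, the problem could surface a month late, when those preparations can no longer supply one-day material.

Is there a better use for the wells? Vehicle and untransfected blanks already cover solvent effects and background. Fresh dilutions guard against ageing working solutions, and triplicates across three preparations address pipetting and preparation variability. More replicates would not reveal a missing plateau. An intact-cell comparison might explain a shift, but the question concerns storage.

Twelve wells buy four concentrations in triplicate. Since the direction of any shift is uncertain, I would add two half-log steps at each end, giving eleven concentrations across five log units, with solvent matched throughout.

I would also fit the first one-day curve immediately, before normalizing. If both plateaus appear, keep that series for every run. If either is missing, recentre the series and repeat that day, or replace that preparation if no material can be spared.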